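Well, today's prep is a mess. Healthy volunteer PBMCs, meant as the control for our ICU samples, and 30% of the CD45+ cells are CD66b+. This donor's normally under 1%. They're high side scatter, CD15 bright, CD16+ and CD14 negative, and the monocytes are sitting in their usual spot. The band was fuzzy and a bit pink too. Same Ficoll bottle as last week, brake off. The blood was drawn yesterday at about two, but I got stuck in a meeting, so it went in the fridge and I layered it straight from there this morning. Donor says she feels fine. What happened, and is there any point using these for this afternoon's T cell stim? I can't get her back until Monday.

The night in the fridge is almost certainly responsible. Those are neutrophils, which become less dense as blood ages and end up at the interface. Layering cold also impairs red cell aggregation, explaining the fuzzy pink band. Nothing here suggests your donor is ill.

I wouldn't use these as the ICU control. Neutrophils can suppress T cells through arginase and reactive oxygen species, and removing them won't undo the storage effects.

- If the stim can wait, rebleed on Monday.
- If patient cells must run today, go ahead with another consented donor. Frozen healthy PBMCs can show that the assay worked, but aren't a matched comparator.
- If this prep is all you have, deplete with CD15 or CD66b beads, then recheck purity and viability, aiming for over 90% live cells. Plate by CD3 count, include unstimulated and positive control wells, and treat the result as exploratory. A second Ficoll is unlikely to help much, as these neutrophils will float again.

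On Monday, keep blood and Ficoll at room temperature and layer within about four hours, matching the ICU samples' delay. If you're held up again, ask a colleague to process it. Failing that, dilute 1:1 in RPMI and rock gently at room temperature overnight, which reduces contamination but won't prevent it.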